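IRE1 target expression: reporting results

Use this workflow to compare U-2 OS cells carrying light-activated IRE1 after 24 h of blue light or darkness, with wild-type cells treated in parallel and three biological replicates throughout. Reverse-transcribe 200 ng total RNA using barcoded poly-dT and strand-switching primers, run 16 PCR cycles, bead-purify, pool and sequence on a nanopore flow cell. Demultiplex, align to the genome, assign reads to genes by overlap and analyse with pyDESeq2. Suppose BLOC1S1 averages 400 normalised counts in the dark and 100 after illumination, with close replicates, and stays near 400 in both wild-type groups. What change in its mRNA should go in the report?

The ratio of illuminated to dark counts is 100/400, or 0.25. PCR and overlap-based read assignment can favour some transcripts over others, but this comparison follows the same gene through the same workflow, so those biases largely cancel. To create a fourfold difference, a bias would have to affect BLOC1S1 consistently in the illuminated engineered samples alone. Close replicates and steady wild-type counts give no reason to suspect that, and hundreds of counts are ample for a change of this size.

The wild-type result also shows that blue light alone does not lower the transcript. The direction fits the biology, since BLOC1S1 is a well-established substrate of regulated IRE1-dependent decay (RIDD).

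Report that BLOC1S1 mRNA fell by about 75% (fourfold, log2 fold change about −2) after 24 h of illumination in cells carrying light-activated IRE1, with no change in wild-type cells, consistent with RIDD. Give the fitted fold change and adjusted p-value from pyDESeq2, with n = 3 per group.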